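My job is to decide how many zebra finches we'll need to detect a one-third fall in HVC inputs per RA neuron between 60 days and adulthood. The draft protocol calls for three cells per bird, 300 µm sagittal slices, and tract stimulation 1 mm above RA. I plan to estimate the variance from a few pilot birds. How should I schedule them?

This calculation assumes that a count made after sectioning reflects what was there before. But long fibers set at an angle to a thin section get clipped, and replication can't average away a loss that always runs one way.

Our nuclei share a sagittal plane, while their axons probably wander out of it. My pilot counts would then be depleted, and unequal depletion across ages could create or hide the fall.

So geometry goes first on the calendar, since tilted slices reportedly preserve inputs that straight ones lose. In the earliest birds I'll cut one hemisphere flat and the other dorsal side down on a 26° ramp, treating that angle as provisional. I'll look for greater maximal evoked currents with similar single-fiber currents, adjusting the slope if necessary. Only recordings from the plane I finally adopt will go into the variance estimate.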